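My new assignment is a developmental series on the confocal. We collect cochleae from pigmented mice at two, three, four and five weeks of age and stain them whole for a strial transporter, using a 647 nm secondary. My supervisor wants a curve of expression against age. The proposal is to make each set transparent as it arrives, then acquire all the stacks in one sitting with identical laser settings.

One sitting is attractive, but the youngest ears would wait over three weeks and the oldest hardly at all. In dibenzyl ether (DBE), that matters. Somewhere past one to two weeks, nonspecific strial fluorescence builds at 647 nm and can overtake the antibody signal, however durable the dye is. I could end up drawing a developmental decline that really reflects time in the vial.

The pinhole won't help, because this light comes from the tissue in focus. Moving to 790 nm would be worse, as that channel is affected most consistently. Adjacent tissue gives me no valid blank, and shuffling the stacks leaves storage times unchanged.

Ethyl cinnamate (ECi) suits this design, since staining and background stay steady for several weeks. It spares more strial pigment, so I'll first make sure I can see the transporter in a spare ear.

All incubations will stand still to keep the organ of Corti intact, with just an occasional inversion during dehydration. I'll trim surplus bone and vessels and set each ear in 1% low-melt agarose, modiolus at right angles to the light path. Then come 20, 40, 60, 80 and 100% ethanol, an hour apiece, fresh absolute ethanol overnight, and ECi for at least another night. Storage will be dark, at room temperature. I must also confirm that the chamber and objective tolerate the solvent.

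If pigment forces me to use DBE, I'll book several sessions and dehydrate each batch three days beforehand. After ethanol, it gets three hours in two parts dichloromethane to one part ethanol, two 15-minute changes of pure dichloromethane, and roughly a day in DBE. I'll image that week, allowing at least an hour's equilibration if mounting in ECi. Uncleared ears could wait in PBS with azide, dark at 4 °C, although that is untested, as is prolonged ECi storage after DBE.

These windows are only qualitative and may differ in our strain. Each age therefore gets no-primary controls, and I'll graph every region against storage time for each channel. If their strias brighten, I've found my limit.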